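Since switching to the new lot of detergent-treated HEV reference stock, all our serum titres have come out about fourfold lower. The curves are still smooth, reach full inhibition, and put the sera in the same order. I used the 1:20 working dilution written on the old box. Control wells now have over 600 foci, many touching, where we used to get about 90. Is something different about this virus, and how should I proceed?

You're most likely just adding too much virus. The 1:20 dilution belonged to the old lot, and you now have at least six to seven times the infectious input. Extra antigen soaks up antibody, and merged foci undercount your controls, both of which lower apparent titres. Full inhibition and unchanged ranking argue against an antigenic change or incomplete detergent treatment.

Titrate the new lot in triplicate under your normal assay conditions, using twofold steps from 1:40 to 1:1280, and choose the dilution giving about 90 well-separated foci. Your counts suggest around 1:130, but crowding means it may be 1:200 or beyond. Then run your reference serum and a few high and low sera at that dilution, alongside the old lot if any remains. Agreement within about twofold would settle it.

If titres stay low at matched input, the new lot may contain more noninfectious particles or free ORF2 protein competing for antibody. Ask the supplier how it was prepared, and either replace it or bridge the lots with a serum panel, reporting against your reference.

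Repeat the affected assays rather than multiplying by four, since the shift may differ between sera. Freeze single-use aliquots, and write the lot number and new working dilution on their box.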